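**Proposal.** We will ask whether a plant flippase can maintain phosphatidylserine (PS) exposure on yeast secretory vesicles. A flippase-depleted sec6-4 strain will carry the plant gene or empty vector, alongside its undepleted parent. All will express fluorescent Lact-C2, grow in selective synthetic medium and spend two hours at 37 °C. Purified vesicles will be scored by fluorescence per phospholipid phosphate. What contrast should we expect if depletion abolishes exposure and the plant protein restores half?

**Review.** Unequal vesicle yields would be most readers' first concern, but dividing by phospholipid covers that.

My concern is that the whole of a measurement is taken to represent one constituent. If other things register too, the estimate is most inflated where that constituent is rarest. Water microbiologists meet this when they count every colony surviving a disinfectant as a mycobacterium, although other survivors may dominate the plate.

Your empty-vector sample is the most vulnerable, since all its fluorescence would be read as PS even if none were exposed. You could conclude that depletion had largely failed and that the plant protein added little.

Vesicles lacking PS do give a Lact-C2 signal, of unknown origin. It varies with medium and may reach two-thirds of the parental value in synthetic medium, although that figure is not well established. At that level, expect roughly 67% for empty vector and 83% for half rescue.

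Please add a sec6-4 cho1Δ strain, unable to make PS, carrying the same probe. Grow it alongside the others in the same selective medium, with 1 mM ethanolamine throughout. Subtract its fluorescence per phospholipid from every sample, including the parent, before taking ratios. State that this assumes equal backgrounds and linearity, and test both depleted strains against both controls across independent preparations.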